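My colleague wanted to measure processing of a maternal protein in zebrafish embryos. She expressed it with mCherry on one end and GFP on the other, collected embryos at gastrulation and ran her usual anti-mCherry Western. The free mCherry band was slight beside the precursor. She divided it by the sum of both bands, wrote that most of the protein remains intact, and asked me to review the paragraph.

Her conclusion is premature. Blots can miss most free mCherry while detecting its parent well, so half or more of this protein could be processed. Evidence for that bias comes from few setups, and she should check hers. I recommend calculating the fraction again from an anti-GFP blot of the same lysates, since disagreement would expose bias. She should confirm it without transfer, for example by FRET loss scaled between intact and fully cleaved controls. Meanwhile, her paragraph should give the band's share of signal and say that processing may be severalfold higher.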